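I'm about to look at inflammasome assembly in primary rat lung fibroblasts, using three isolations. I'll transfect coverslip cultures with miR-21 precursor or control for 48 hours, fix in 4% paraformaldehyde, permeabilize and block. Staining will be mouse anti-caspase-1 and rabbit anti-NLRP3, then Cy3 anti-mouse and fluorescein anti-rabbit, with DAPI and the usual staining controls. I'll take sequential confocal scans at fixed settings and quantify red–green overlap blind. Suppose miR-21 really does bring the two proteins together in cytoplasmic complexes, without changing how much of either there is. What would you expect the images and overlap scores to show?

The first thing I think about with an overlap score is whether something else could light up both channels in the same place. Fixed primary fibroblasts can autofluoresce, especially in green, and secondaries can stick. Could that pass for assembly? It would have to be bright relative to the specific staining and change with miR-21. Both groups are transfected, fixed, blocked and imaged alike, so ordinary background should be shared, and your unstained and secondary-only controls will show its level. Sequential scanning also keeps bleed-through low. I don't see that changing the comparison.

So I'd expect control cells to show fairly diffuse cytoplasmic green NLRP3 and red caspase-1, with modest overlap simply because they occupy the same compartment. With miR-21, some of each should gather into shared cytoplasmic puncta, often near the nucleus, that look yellow or orange in the merge. Some cells may show one prominent speck, and the response will probably vary with transfection.

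Pearson's correlation should rise, as should thresholded Manders' coefficients and the fraction of cells with double-positive puncta. Total fluorescence per cell in each channel should stay about the same, provided the puncta don't saturate, because the proteins are only being redistributed. I'd compare miR-21 with control within each isolation, treating the three isolations as the replicates. Higher overlap with steady total signal is the pattern you'd expect from miR-21 promoting inflammasome assembly.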